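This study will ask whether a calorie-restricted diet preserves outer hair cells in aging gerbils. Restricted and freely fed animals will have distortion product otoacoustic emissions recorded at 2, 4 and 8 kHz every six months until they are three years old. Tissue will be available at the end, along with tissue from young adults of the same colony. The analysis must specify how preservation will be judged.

Preservation will be judged by cell counts. In aging mice with good hearing and slow apical loss, emissions can remain almost youthful despite extensive local outer hair cell loss. We treat this as a risk in gerbils and will check it in the recorded ears.

Using a gerbil frequency map, we will count labeled outer hair cells over 100 μm at each tested place. Diets will be compared on 100 × count / young mean at that place. For any ear without counts, we will report amplitudes only and state that substantial loss cannot be excluded.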